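Someone screening for protein interactions would naturally assume that doubling a protein's abundance doubles the background signal, and would divide by abundance controls accordingly. Background can rise more gently than that, however, so well-expressed true partners sink down the ranking. More generally, a ratio improves a measurement only insofar as its lower term tracks the nuisance in its upper term.

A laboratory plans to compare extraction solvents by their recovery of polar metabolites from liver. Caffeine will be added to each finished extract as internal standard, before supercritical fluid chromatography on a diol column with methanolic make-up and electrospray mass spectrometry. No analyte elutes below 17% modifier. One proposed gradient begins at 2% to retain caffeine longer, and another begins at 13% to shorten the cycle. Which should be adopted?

The first proposal reads the two terms under widely separated conditions, inviting variation that one has and the other lacks. Caffeine, like the abundance control, is supposed to track a nuisance, in this case injection volume and detector response. But when the mobile phase is largely CO2, its area can vary independently, probably because the spray pulses. Make-up flow does not reliably prevent this, and retention times do not reveal it. Similar solvents could then be ranked by chance. The screen's distortion is regular enough to correct with a fitted line, but this one is irregular and must be reduced during acquisition.

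Prefer the 13% start, which lies a few points below the first analyte's requirement. Treat it as provisional, since the benefit is only lightly documented. Make about six injections of one spiked liver extract under each program, and calculate relative standard deviations for caffeine, the analytes and the ratios. Check that the earliest analytes are still resolved. Should caffeine run into the solvent front, or the ratios be noisier than the raw analyte areas, use a standard that elutes within the analytes' range.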